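Near its edge, a rat retina has only a fraction of the ganglion cell density found farther in. Dissection tends to remove that edge, so the mounted tissue yields a density that is too high and a total that is too low.

The principle is general: when a preparation drops an atypical portion, the average moves away from whatever that portion contained.

Exercise.

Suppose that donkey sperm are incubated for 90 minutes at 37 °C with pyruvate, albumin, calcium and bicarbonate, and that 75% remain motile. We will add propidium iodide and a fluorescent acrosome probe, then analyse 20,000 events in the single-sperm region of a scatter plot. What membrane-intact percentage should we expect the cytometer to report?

Solution. The scatter region cuts away aggregates much as scissors cut away retinal margin, so we need to know who is in them. In stallions, such medium causes motile sperm to agglutinate while dead ones separate. Donkeys may well behave alike. Although true integrity should be at least about 75%, suspect a lower reading, perhaps near 50% if the stallion figure carries over.

Gating out live clumps makes stallion integrity read 20–30 points low and total acrosome reaction high. To settle the matter in donkeys, look for clumps microscopically and split the sample. Stain half as planned. Give the rest fixable viability dye for 30 minutes, fix in 2% paraformaldehyde, and disperse with 1% Triton X-100 followed by Accumax, washing before each. If the suspicion is right, only this half should approach or exceed total motility.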